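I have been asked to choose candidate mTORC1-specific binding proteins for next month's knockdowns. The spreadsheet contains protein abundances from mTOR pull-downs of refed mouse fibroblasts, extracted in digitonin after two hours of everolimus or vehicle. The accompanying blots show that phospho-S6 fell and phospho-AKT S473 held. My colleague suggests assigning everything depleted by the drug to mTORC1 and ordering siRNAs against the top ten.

That assignment works only if mTORC2 recovery stays constant, and steady phospho-AKT cannot promise me that. Phosphorylation reflects kinases, phosphatases and feedback, whereas this spreadsheet reflects what survived extraction. Everolimus can reduce Rictor along with Raptor within two hours. A protein riding on mTORC2 could therefore land in our top ten, so I won't assign complexes from depletion alone.

First, I'll make sure nobody scaled the data to Rictor. For Raptor, Rictor and every candidate, I'll compute (protein / precipitated mTOR) in drug over the same ratio in vehicle. I expect both known partners to come out below 1.

Second, I need starved samples beside the two refed groups. Refeeding lifts Rictor recovery by roughly a third, so apparent depletion might be a rise that never happened.

Third, I'll check the timing. AKT responds within minutes, but complexes can take an hour. For a repeat, I'll starve for twelve hours, include 40 nM everolimus during the final hour and one hour of refeeding, and lyse in 1% digitonin. Both phosphoprotein blots must come from those lysates.

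Fourth, I want at least four matched biological replicates, because one run could miss a modest shift.

Fifth, I'll request reciprocal Raptor and Rictor pull-downs with denaturing blots. These will check the loss of mTOR association without relying on native detection, where a masked epitope can mimic dissociation. Probing the vehicle samples for our candidates will also show which complex each accompanies. That evidence should decide the siRNA order.

Sixth, I'll add sapanisertib at the lowest dose that suppresses substrate phosphorylation. If phospho-AKT falls while recovery holds, kinase inhibition alone doesn't explain the everolimus losses.

Meanwhile, I'll label the hits "reduced recoverable association." The mechanism is unresolved, and separation could happen during lysis. The detailed evidence comes from one cell line and detergent, so our own Rictor values need to bear it out.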